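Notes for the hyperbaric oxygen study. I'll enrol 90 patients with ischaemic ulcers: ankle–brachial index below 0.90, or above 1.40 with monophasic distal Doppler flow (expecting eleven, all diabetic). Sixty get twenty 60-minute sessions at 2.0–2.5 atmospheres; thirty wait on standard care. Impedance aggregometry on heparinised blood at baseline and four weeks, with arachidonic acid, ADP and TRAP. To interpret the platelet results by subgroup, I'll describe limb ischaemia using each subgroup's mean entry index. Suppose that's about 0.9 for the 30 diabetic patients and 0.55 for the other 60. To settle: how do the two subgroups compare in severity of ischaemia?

The diabetic mean combines two different kinds of reading. Below 0.90, a lower index broadly means worse perfusion. Above 1.40, the artery is resisting cuff compression, usually because of medial calcification, and the number no longer measures perfusion. Averaging those values in makes diseased limbs look healthy.

The effect here is large. Thirty patients averaging 0.9 give a total of 27. If eleven read roughly 1.5, they contribute 16.5, leaving 10.5 among the other nineteen, or about 0.55 each. Even with all eleven at just 1.40, the remainder would average only 0.61. The non-compressible readings therefore account for essentially the whole gap, and partial calcification may be inflating the other diabetic readings too.

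You might also wonder whether those eleven are misdiagnosed and would distort the platelet results. That would require many of them to lack arterial disease, which is unlikely given an ulcer and monophasic distal flow. They belong in the study, although their index cannot grade them.

You should not describe the diabetic subgroup as less ischaemic. The nineteen with compressible arteries look about as severely affected as the other sixty, and the severity in the remaining eleven is unknown and could be worse. Report the mean for compressible limbs only, list the eleven separately, and measure toe pressure or transcutaneous oxygen in everyone before treatment to compare the full subgroups. Any subgroup difference in aggregation should not be attributed to milder ischaemia on the strength of 0.9 versus 0.55.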